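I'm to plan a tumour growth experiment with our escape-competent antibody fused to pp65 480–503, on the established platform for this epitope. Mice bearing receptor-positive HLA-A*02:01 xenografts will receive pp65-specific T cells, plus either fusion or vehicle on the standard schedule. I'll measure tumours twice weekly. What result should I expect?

My first thought is that material which never gets in might earn the same credit as material that does. Loose bacteria in a flow chamber get counted as attached biofilm for much that reason.

This fusion certainly has the risky ending. It stops at the epitope's anchor, so in culture it loads surface MHC-I and overstates cytosolic delivery. For a delivery assay in dishes I'd choose 480–516, with a native tail that blocks loading and comfortably exceeds the seven residues needed for processing.

But the error requires appreciable outside loading, and my experiment is in mice. In xenografts with this platform, such loading is undetectable, and escape-competent fusions slow growth similarly with or without the tail. I expect slower growth than with vehicle, and I'll go ahead with 480–503 as planned.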